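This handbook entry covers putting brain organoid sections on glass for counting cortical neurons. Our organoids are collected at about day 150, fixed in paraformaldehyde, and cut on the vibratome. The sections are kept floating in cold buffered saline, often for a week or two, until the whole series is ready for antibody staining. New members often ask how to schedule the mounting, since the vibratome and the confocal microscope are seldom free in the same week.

Outgrowth requires living slices to grip glass, an ability they can lose after days afloat, so those are plated 1–3 hours after cutting. These sections are fixed, so the usual schedule applies.

1. Cut when convenient, because mounting requires no living adhesion.
2. Store the sections cold and submerged to prevent deterioration and drying.
3. Stain the series together so that counts are comparable.
4. Transfer the sections to charged slides, add mountant and apply coverslips, which hold them in place for imaging.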